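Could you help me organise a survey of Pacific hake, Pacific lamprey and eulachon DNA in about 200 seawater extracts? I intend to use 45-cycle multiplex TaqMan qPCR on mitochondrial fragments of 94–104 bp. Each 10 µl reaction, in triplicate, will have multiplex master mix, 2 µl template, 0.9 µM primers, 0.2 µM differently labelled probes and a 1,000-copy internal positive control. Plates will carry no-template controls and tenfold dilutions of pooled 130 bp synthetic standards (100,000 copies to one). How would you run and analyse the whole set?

Run about eight 96-well plates, each holding 25 extracts, six standards and a no-template control, all in triplicate. Randomise extracts across plates and keep thresholds consistent for each dye. Fit separate curves for each species, aiming for 90–110% efficiency and clean blanks. Dilute and rerun extracts whose internal control is delayed by more than roughly two cycles. Convert copies per reaction to copies per litre using dilution, elution and filtered volumes.

Randomising keeps plate effects separate from geography, and the internal control distinguishes inhibition from scarce DNA. Single-copy standards will sometimes fail by chance, so set detection and quantification limits from standards across all plates, and report weaker positives as detections.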